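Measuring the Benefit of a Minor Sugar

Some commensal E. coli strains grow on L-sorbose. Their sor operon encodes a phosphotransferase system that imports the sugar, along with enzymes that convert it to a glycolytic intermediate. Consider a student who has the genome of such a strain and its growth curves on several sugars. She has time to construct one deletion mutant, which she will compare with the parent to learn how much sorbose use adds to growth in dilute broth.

The transporter is the tempting target, but growth can survive its loss, probably because related systems also admit sorbose. Spend the deletion on sorE, whose product, sorbose-1-phosphate reductase, acts after these routes converge. Since evidence across strains is lacking, verify that washed mutant cells fail to grow on sorbose alone over three days, using parent and no-carbon controls.

An interrupted pathway can also make its sugar harmful, inflating the parent's advantage. Therefore calculate the mutant's ratio of growth-curve areas in broth, with sorbose over without. Report a ratio reliably below one separately as sugar sensitivity.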